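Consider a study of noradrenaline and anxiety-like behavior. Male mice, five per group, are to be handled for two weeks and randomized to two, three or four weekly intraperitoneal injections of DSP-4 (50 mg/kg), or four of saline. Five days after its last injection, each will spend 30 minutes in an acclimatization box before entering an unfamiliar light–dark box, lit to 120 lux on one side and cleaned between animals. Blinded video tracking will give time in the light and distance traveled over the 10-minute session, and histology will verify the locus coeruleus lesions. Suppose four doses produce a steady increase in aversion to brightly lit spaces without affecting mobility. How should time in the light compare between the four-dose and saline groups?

The four-dose mice should spend less time in the light than the saline mice. The box offers a choice between exploring a lit area and sheltering in darkness, and 120 lux provides enough contrast for stronger aversion to shift that choice. Both groups receive four injections and the same handling, so injection stress is shared, and unchanged mobility means that distance traveled should reveal no general slowing to explain the difference.

Five mice per group will give an imprecise estimate, and a modest effect could miss statistical significance, but that does not alter its expected direction. On average, the treated mice will pass more of the ten minutes in the dark.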